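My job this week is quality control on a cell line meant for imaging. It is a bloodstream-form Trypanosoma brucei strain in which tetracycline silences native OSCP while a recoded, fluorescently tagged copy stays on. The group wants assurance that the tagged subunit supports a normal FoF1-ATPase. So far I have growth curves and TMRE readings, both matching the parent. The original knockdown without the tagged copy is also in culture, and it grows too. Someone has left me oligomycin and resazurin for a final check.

A poor rescue could pass all these checks. The ATPase has capacity to spare, and oligomycin sensitivity may change only about twofold even without rescue. I need a wider gap between good and bad, so I will inhibit the enzyme's ATP supplier, the ADP/ATP carrier, with carboxyatractyloside. That gap can exceed tenfold.

Using it to judge rescue is an extrapolation. I will first verify that it separates the unrescued knockdown from the parent better than oligomycin does, relative to scatter, and that millimolar doses are soluble and affordable.

Then I will grow all three lines with and without tetracycline for about four days. Each pair gets one plate, its own drug-free controls and ten threefold dilutions. From resazurin curves I will compute uninduced EC50 over induced EC50, or a lower bound where necessary.

A good rescue should fall within the parental spread of log ratios. The ratio cannot give percentage rescue, so I will finish with blue native and carrier immunoblots, plus ATP-driven safranin O responses in permeabilized cells.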